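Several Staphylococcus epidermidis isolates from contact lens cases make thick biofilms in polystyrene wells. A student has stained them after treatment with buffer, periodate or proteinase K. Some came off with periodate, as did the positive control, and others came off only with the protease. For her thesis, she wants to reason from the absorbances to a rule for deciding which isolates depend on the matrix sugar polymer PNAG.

Each absorbance records what survives washing after a chemical attack. Consider three possible matrices, needing protein, PNAG or both. Proteinase K releases the first and third, so its success cannot distinguish them.

Periodate would separate those two if it always broke PNAG. However, PNAG-dependent biofilms can stay attached, probably because ring opening leaves the backbone continuous. A mixed matrix then mimics a protein matrix, whatever happens in the control strain's wells.

The missing observation is therefore the response to backbone cleavage. She should apply the PNAG hydrolase dispersin B to washed wells at 20 µg/ml for half an hour at 30°C. With blank-corrected readings T for enzyme and C for buffer, percentage removal is 100 × (1 − T/C).

Removal clearly exceeding replicate noise implies PNAG dependence, and added protease sensitivity implies a mixed matrix. Protease sensitivity alone, with a negative anti-PNAG blot, implies PNAG independence.

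How often the mimicry occurs is unsettled, and some laboratories see no periodate resistance. She can find out locally by testing both reagents on one plate and identifying blot-positive isolates that only dispersin B releases.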